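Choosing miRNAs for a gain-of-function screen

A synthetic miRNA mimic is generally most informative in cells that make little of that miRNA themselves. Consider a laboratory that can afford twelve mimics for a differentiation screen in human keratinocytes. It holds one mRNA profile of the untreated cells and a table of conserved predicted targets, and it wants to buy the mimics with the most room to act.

The profile can only help eliminate candidates. Compare each family's expressed targets with all expressed predicted targets, and set aside families shifted downward (one-sided Wilcoxon and Welch tests on log values, both p < 0.1), since these may already be plentiful.

Although highly expressed targets seem to promise a missing miRNA, give them no priority. Their miRNAs are not demonstrably scarcer than those of unshifted sets, and the elevation may stem from the genes, whose 3′UTRs tend to be long and GC-poor. Choose from both groups by biological interest, and verify low abundance by RT-PCR.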